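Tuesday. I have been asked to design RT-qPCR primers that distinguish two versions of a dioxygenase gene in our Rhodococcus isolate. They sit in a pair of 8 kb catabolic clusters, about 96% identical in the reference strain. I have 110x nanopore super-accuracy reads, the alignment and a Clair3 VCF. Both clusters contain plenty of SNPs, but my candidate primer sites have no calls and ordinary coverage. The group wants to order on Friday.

Primers copied straight from the reference could mismatch our isolate, and we might read poor amplification as low expression. These clusters are long, similar and full of variants, so reads from one may settle on the other. A real SNP then appears as a mixture, which a haploid caller can pass over. Coverage stays level if reads move both ways, and good calls nearby do not vouch for my sites. I need the actual sequence of each copy.

First I will find the repeat boundaries by aligning the reference to itself with `nucmer --maxmatch --nosimplify`, then running `show-coords -rTH -I 60`, dropping self-matches and merging intervals.

Next I will count variants in 100 bp windows against the genomic background, including uncalled pileup differences, because the VCF may undercount.

Then I will examine base counts along both clusters. An unchanged site should show almost nothing but the reference base. A mixture well above single-copy noise is suspicious, particularly if one allele belongs to the sister cluster.

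I will also run Medaka with the model matching our basecaller. The evidence that it does better here is slim, so I must verify anything it adds. Agreement among other callers would mean little, as most share this weakness.

The deciding step is to collect reads extending well into unique flanks, preferably on both sides, and build a consensus per cluster. I will count those reads, since a good overall read length does not prove I have enough. A de novo assembly spanning each cluster would also serve. The mixtures should disappear; if they persist, I must consider an extra copy or a mixed culture.

Finally I will compare each consensus with the reference and design from the resolved sequences. Any site lacking copy-specific support goes down as uncalled but unresolved, and its primer waits.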